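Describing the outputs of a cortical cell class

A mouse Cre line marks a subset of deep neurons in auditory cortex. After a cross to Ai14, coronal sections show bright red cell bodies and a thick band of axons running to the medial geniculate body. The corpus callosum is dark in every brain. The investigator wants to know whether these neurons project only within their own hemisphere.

Inject a strongly expressing Cre-dependent GFP virus into one auditory cortex before deciding, and include large injections. Ai14 can display a dense bundle while entirely missing thin, scattered axons, so the bright thalamic pathway does not show that callosal fibers would be visible. It also labels both hemispheres, hiding incoming branches among local ones. After three to four weeks, confirm that green cell bodies are red and confined to the intended layer and side. Search serial sections through the opposite auditory cortex as well as the callosum, because branches may be detectable where the crossing is not.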